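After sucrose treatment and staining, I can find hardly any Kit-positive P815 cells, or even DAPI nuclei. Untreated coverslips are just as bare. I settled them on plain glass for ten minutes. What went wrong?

The cells almost certainly washed off. P815 grow largely in suspension and barely grip plain glass, and your bare controls clear the sucrose.

- Coat coverslips with 0.01% poly-L-lysine for 30 minutes, rinse with water and dry.
- Settle about 100,000 cells per coverslip in serum-free medium for 20 to 30 minutes.
- Fix in 4% PFA for 15 minutes before any washing, then pipette gently down the side of the well.

Check by phase contrast after settling, fixing and washing to see where any loss happens. If they still lift, treat, fix and stain in suspension, then cytospin at the end. Either way, keep the sucrose present until fixation, because its block on endocytosis reverses quickly.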